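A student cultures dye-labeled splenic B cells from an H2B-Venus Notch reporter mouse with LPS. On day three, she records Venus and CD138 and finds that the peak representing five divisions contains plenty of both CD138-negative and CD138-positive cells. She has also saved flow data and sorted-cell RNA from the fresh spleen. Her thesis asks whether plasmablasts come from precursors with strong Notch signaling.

Question 1: What should she compare first?

She should bin that peak by CD138 and compare Venus-low percentages. Expect them to rise with CD138, which unequal division cannot explain.

Question 2: Would dim plasmablasts imply unsignaled precursors?

They would not. Roughly half of fresh marginal zone cells are dim despite high Hes1, and these seem readier to differentiate. Differentiation might also remove Venus, though that is unproven.

Question 3: How can she check her starting cells?

She should split the marginal zone Venus histogram at its valley and compare Hes1 between the corresponding sorted fractions.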